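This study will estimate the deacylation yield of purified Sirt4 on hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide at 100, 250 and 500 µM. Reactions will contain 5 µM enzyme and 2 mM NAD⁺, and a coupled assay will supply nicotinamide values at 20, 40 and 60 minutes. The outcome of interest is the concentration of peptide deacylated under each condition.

Nicotinamide values arise from cleavage of NAD⁺, so they report on the peptide only indirectly. For Sirt4 they match mass spectrometric deacylation with acetyl-CPS1, but are double to triple that measure with HMG-CPS1. Subtracting peptide-free background leaves this difference in place. Peptide-stimulated NAD⁺ hydrolysis is the likely cause, although an MS detection bias specific to HMG remains possible.

The primary outcome will therefore be product measured by LC-MS. Aliquots from matched reactions will be mixed 1:1 with 0.5% trifluoroacetic acid at time zero and at each reading. Acetyl-CPS1 will be analyzed by both methods to confirm agreement. Because that control cannot reveal an HMG-specific bias, substrate and product will each be quantified against standards, and substrate disappearance will be checked against product appearance.

For every condition, we will calculate f = deacylated peptide / blank-corrected nicotinamide. If f holds steady across times and concentrations, product = f × nicotinamide will be the first correction tried for later routine plates. All yields in this study will be reported from calibrated LC-MS.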